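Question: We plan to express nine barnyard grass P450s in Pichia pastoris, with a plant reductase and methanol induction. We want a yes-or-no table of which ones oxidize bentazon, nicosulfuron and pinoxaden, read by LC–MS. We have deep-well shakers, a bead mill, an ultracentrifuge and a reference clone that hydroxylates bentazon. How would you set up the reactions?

Best answer: Your table needs a trustworthy "no" for three different compounds, and your reference vouches for only one. Product appears only if a compound reaches the enzyme and reacts for long enough under the conditions provided. An assay can meet those needs for one molecule and fail the next, leaving a trace that looks just like an inactive enzyme's.

This happens in baker's yeast. Nicosulfuron can give product with microsomes but none with intact cells, probably because it enters poorly. Pinoxaden and clodinafop can do the reverse, possibly because cultures allow longer exposure. I can only suspect the same of Pichia, but if it holds, either format alone would put false noes in your table while the bentazon reference looked fine.

So validate each format with an enzyme known to oxidize the very herbicide being scored. Testing maize CYP81A9 on nicosulfuron in both Pichia cells and their microsomes should show whether your host shares that problem. Meanwhile, start nicosulfuron in microsomes, using 250 µg protein, 200 µM herbicide and 1 mM NADPH in 100 µL, for 20 to 120 minutes at 28 °C. Include empty-vector and no-NADPH reactions. Cells are a reasonable start for bentazon. If you have no working microsomal control for pinoxaden, feed it to induced cultures of every negative clone for 24 hours, however well expressed, and compare the supernatants with empty-vector cultures before entering a no.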